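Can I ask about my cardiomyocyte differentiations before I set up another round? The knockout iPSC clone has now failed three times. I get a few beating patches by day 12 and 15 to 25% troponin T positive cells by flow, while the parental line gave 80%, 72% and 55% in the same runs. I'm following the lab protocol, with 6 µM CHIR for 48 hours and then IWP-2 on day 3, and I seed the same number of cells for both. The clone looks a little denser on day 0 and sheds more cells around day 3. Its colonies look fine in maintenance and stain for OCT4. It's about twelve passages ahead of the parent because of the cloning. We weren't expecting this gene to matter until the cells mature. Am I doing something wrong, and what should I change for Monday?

Probably nothing is wrong with your technique. My best bet is that the clone grows faster, and its higher starting density changes the CHIR dose it needs.

On Monday, seed it at 60%, 80% and 100% of your usual number, each with 4, 6 and 8 µM CHIR. Include the parent and photograph day 0 wells to compare matched confluence. Use fresh CHIR and B27 minus insulin, if that's your supplement, because the parent's slide to 55% could mean ageing reagents.

Also send the clone for karyotyping and 20q11.21 copy number testing, since cloning can select abnormalities that OCT4 staining misses. If no condition works, try an earlier vial, a second knockout clone and an unedited sibling. I'd only blame the gene if independent knockouts fail while the sibling differentiates.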